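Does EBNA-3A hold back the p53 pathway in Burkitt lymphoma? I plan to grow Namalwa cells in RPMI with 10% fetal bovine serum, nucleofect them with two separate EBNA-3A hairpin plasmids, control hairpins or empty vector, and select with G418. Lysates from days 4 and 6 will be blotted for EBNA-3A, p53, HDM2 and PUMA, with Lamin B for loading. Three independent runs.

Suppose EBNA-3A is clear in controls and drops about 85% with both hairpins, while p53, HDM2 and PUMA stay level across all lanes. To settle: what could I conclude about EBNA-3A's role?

HDM2 and PUMA are transcriptional targets of p53, and HDM2 in turn drives p53 degradation. These blots can reveal release of the pathway only if the cells have functional p53. Mutation during culture would be one worry, but Namalwa already carries a DNA-binding-domain TP53 mutation, usually listed as R248Q, so a fresh stock would not help. The mutant protein is stable and activates these targets poorly.

Flat p53, HDM2 and PUMA are therefore expected whether or not EBNA-3A restrains wild-type p53. I could conclude only that an 85% knockdown does not change these proteins in Namalwa at days 4 and 6. Two hairpins and three runs make that observation reliable, but leave the original question open.

I should move to an EBNA-3A-expressing Burkitt line with sequence-confirmed wild-type TP53, with Wp-restricted lines as candidates and a lymphoblastoid line as a complement. Before repeating the knockdown, I will confirm that nutlin-3 raises p53, HDM2 and PUMA there, using Namalwa as the expected non-responder.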